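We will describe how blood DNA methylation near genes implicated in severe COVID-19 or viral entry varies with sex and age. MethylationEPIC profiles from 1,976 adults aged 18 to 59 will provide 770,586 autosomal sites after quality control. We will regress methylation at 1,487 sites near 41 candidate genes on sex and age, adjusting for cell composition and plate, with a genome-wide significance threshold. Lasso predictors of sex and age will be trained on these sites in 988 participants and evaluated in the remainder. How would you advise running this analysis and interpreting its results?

The main interpretive risk is that age and sex influence methylation throughout the genome. A threshold of 0.05/770,586, about 6.5 × 10⁻⁸, lets 1,976 participants reveal effects explaining roughly 1.5% of a site's variance. If, illustratively, 5 to 10% of all sites pass, an arbitrary 1,487 would yield 75 to 150 hits, against essentially none from chance. That background could account for the entire candidate result.

Prediction has the same problem. With 988 training samples, lasso can combine dozens of weak signals, so arbitrary sites may also predict age and sex well. Held-out testing establishes accuracy but cannot establish specificity. Probes cross-hybridizing to sex chromosomes are a smaller risk, although a handful could dominate the sex predictor and should be excluded.

The regressions should therefore run across all sites, and both analyses should be repeated on about 1,000 random sets matched for size, gene clustering and CpG context, using the same split. Hit counts, effect sizes and test accuracy can then be ranked against those distributions. Many associations and successful prediction are likely, but probably no better than background. Unless the candidates exceed it, the findings describe ordinary blood methylation variation, and even enrichment would not establish an explanation for COVID-19 severity.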